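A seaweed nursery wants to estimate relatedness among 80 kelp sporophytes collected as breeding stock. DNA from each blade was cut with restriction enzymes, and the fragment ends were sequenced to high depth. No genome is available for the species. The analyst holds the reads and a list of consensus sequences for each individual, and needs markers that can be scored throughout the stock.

Shared restriction sites yield matching fragments, which clustering within individuals reduces to consensuses. Across individuals, those consensuses therefore resemble reads of one locus, each meaningful alone. Hence, label them by individual, pool them, and run `ustacks -m 1`. This bypasses cstacks, which can silently shed shared tags, particularly at high depth.

Distinct labels measure presence, so retain clusters covering half the stock. Alleles left separate would divide reads and conceal SNPs, so collapse tags with at least 98% identity before alignment. Evidence comes only from plants, so compare against cstacks for kelp.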